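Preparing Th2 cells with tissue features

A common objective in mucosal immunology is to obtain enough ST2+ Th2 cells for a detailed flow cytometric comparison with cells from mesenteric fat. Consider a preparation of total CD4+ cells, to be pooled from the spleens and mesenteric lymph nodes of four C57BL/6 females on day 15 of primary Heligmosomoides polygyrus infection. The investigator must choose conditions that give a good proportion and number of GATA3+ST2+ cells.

Culture the cells for five days in 100 U/mL human IL-2 and 25 ng/mL IL-33, omitting anti-CD3/CD28, IL-4 and anti-IFN-γ. Seed at 0.5 million cells/mL in complete RPMI 1640 containing 10% FBS. For infection-primed cells, these two cytokines suffice. Conventional polarization multiplies GATA3+ cells but reduces the proportion and number bearing ST2, even in the presence of IL-33, chiefly through its anti-CD3/CD28 component. Neither IL-25 nor TSLP raises yield singly. Where quantity matters more than thorough characterization, supplement with the two together at 25 ng/mL each.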